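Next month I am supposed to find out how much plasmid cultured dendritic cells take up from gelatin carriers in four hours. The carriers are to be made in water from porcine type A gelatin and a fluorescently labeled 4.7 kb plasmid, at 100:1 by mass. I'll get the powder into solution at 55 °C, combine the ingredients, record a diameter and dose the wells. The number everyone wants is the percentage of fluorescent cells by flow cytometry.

Uptake depends on particle size, so my percentage will only be useful if the carriers are properly made. What sets their size? The ratio is fixed, which leaves me to think about the moment the DNA goes in.

My instinct would be to add it as soon as the gelatin clears. But in this formulation, combining them at 55 °C gives particles more than twice as large as combining them at 37 °C or room temperature, with a much wider spread. I would be measuring how cells handle a coarse, uneven suspension, and nothing in the cytometry would tell me that a better one was available from the same ingredients.

So I need two baths. The 55 °C bath is for dissolving gelatin at 3 mg/mL. The 37 °C bath is for bringing that solution down and warming the plasmid, diluted to 30 µg/mL in water. Equal volumes then give 100:1.

I'll wait until the gelatin itself reads 37 °C, add the plasmid, vortex at full speed for a minute, and use that suspension for sizing and dosing.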